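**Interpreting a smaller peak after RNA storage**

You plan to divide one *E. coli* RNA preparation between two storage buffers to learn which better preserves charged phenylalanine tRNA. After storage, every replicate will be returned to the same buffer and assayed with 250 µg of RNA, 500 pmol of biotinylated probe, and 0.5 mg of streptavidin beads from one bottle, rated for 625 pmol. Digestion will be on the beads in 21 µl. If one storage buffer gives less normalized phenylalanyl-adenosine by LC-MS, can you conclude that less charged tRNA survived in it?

Yes. Bead amount confuses this kind of comparison when it differs between samples. In a small on-bead digest, a tube given double the mass needed for its probe loses about 60% of its signal, as established for this tRNA with one bead product. That tube then appears to hold less charged material than it does.

Here every tube receives the same mass of the same beads, with capacity just above the probe amount, and the RNA input is matched too. Whatever makes surplus beads lower the signal, there is no difference in bead amount to produce a gap between these buffers. You do not need a bead comparison to interpret the result.

Analyze the samples in the ordinary way. Total the 2′ and 3′ isomer peaks, divide by the internal standard, and multiply by the recorded supernatant volume divided by the aliquot volume. Confirm that the no-RNase and unrelated-probe controls are blank. If the difference holds across replicates, conclude that less charged tRNA survived in the buffer with the lower signal, and store your RNA in the other one.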